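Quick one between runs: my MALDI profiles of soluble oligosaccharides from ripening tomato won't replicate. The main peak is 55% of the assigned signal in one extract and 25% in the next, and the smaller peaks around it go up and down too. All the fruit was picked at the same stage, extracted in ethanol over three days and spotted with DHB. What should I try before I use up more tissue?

My best bet is the MALDI preparation, so test that with the extracts you already have. Spot the two that disagree five times each on one plate, with the same amount of an internal standard, such as maltoheptaose if its mass is free. Scatter among spots of one extract points to crystallization or acquisition. If the spots agree but the extracts differ, desalt and repeat. A difference that survives probably comes from the extraction or the fruit.

DHB forms uneven crystals with sweet spots. Try 10 mg/mL in 50% acetonitrile with 1 mM NaCl, mix it 1:1 with sample, dry 1 µL quickly and recrystallize with about 0.3 µL of ethanol. Sum 1,000 to 2,000 shots across the whole spot, just above threshold, and check that the main peak isn't saturating.

Next comes extract composition. Tomato is rich in potassium, which splits each sugar into sodium and potassium peaks 16 apart, so try provisionally summing those pairs in your existing spectra. Its glucose, fructose and acids also suppress signal. Compare tenfold and hundredfold dilutions, or load onto graphitized carbon, wash with water and elute with 25 to 40% acetonitrile, adding 0.1% TFA to recover acidic fragments. If the heavier peak of a pair survives desalting and added sodium, it could be an oxidized sugar, since oxygen also adds 16, so keep it separate until you can check by negative-mode LC-MS/MS.

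The three days could matter too. Whether that was one long soak or separate daily batches, surviving enzymes can alter the profile, and the fruit's water changes the ethanol strength and which oligomers dissolve. If the extracts really differ, pool frozen, powdered pericarp and extract three 100 mg portions together in 1 mL of 80% ethanol at 80 °C for 15 minutes, twice each. If those agree, move on to individual fruit, sampling the same region, since matching color doesn't guarantee matching softening.

Aim for about 10 to 15% relative variation in the major peaks. If you can't get there, quantify by HPAEC-PAD and keep MALDI for assigning masses.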